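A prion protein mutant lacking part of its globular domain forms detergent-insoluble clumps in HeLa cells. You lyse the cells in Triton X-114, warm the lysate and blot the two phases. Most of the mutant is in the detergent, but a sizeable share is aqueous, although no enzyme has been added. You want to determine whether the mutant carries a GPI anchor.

**Is the aqueous share necessarily unanchored?**

No. Clumping probably hides the lipid, although that explanation is inferred. Check by comparing native and denatured samples.

**What must precede the first separation?**

Incubate the lysate in 3 M guanidine hydrochloride for 45 minutes at room temperature.

**When should you add the anchor-cleaving enzyme PIPLC?**

Wait until guanidine is removed, since even 0.5 M can block cleavage. Dilute about sixfold, separate, discard the aqueous layer, and dilute the detergent layer twelvefold with 0.1% Triton X-114. Digest and repartition. Depletion from detergent relative to an undigested control indicates anchoring.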